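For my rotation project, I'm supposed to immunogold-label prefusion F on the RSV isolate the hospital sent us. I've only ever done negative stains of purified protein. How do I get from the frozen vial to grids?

I'd grow it briefly and label fresh, unfixed virus on the grid, since freezing and hard pelleting cost you prefusion F. Arrange BSL-2 training and work in the cabinet until fixation.

1. Thaw quickly at 37°C and inoculate 80% confluent HEp-2 cells for two hours. Add medium with 2% serum.
2. When syncytia spread, usually on days 3 to 6, collect the supernatant and clarify at 500 g for 10 minutes. Keep it at about 20°C and label promptly that day, since some clinical isolates lose much of their prefusion F after a day in the fridge.
3. Float glow-discharged Formvar/carbon nickel grids on 20 µL drops for 15 minutes. Never let them dry during labelling.
4. Block with 1% BSA in PBS for 15 minutes.
5. Incubate with D25, starting at 10 µg/mL, for 45 minutes, then wash five times.
6. Apply 10 nm anti-human gold, about 1:20, for 30 minutes and wash in PBS.
7. Fix using your facility's validated inactivation conditions, typically with 2% glutaraldehyde.
8. Rinse in water, because phosphate precipitates uranyl, and stain as usual.

Include palivizumab for total F, an isotype control and uninfected supernatant. Expect filaments and irregular spheres among debris.

If particles are scarce, concentrate onto a 30%/60% sucrose interface, or infect cells grown on gold grids and image their edges. If only palivizumab labels, try AM14, since some B isolates bind D25 poorly.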